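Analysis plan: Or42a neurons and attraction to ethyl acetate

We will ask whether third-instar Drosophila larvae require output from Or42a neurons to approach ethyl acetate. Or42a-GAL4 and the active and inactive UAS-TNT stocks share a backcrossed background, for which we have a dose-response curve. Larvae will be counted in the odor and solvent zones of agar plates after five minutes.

The customary comparison is active versus inactive TNT under one driver, but it credits the neurons with any deficit belonging to the active strain. Such a deficit can apparently survive backcrossing and appear at doses giving maximal wild-type attraction. Whether it affects ethyl acetate is uncertain, so we will include both TNT lines crossed to the background strain.

These two controls and driver with inactive TNT will be piloted across concentrations. We will lock in the lowest at which all respond robustly and similarly before assaying silenced larvae.

All four genotypes will then run concurrently, each on 20 plates of 50 larvae. Plate indices, (odor − solvent)/(odor + solvent), will enter a driver by TNT form ANOVA, and we will report the interaction contrast with its confidence interval.

We will declare a requirement, at that concentration only, if post-hoc tests show silenced larvae below both driverless active TNT and driver with inactive TNT. An unrelated driver and, if available, an Or42a mutant will provide further checks.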